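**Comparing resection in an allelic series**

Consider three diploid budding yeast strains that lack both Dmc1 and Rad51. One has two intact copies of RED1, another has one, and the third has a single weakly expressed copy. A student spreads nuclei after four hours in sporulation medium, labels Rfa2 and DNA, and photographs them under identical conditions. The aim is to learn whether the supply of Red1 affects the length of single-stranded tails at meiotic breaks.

Whole-nucleus brightness cannot answer this question. RPA also accumulates in large, DAPI-poor clumps, which arise without resection and grow more frequent as Red1 decreases.

Stain a rad50S counterpart of each genotype, in which breaks remain unresected, and use it to define clumps by size and weak DAPI. Tally these separately. In every nucleus, measure background-subtracted foci and tracks on chromatin outside them. The control should then read near baseline. Since this adjustment is unvalidated, determine tail length physically, with a Southern blot of a recombination hotspot.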